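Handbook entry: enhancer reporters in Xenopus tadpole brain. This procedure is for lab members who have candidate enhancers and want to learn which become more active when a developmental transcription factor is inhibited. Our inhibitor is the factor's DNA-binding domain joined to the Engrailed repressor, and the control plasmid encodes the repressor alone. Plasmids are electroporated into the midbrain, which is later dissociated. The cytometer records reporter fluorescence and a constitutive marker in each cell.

1. Choose a reference enhancer from an unrelated midbrain cell type, or preferably several. This is the essential step. A dominant-negative fusion can elevate enhancers broadly, so beating the repressor-only control does not establish specificity. Rises of about two- to fourfold are possible, but that range has thin support and may not apply to frogs.
2. Put the reference in the candidates' backbone and verify countable expression on harvest day, because a silent reference measures nothing. Reject it if the factor specifically regulates it or its cell type.
3. Include an enhancerless plasmid to show leakiness. It cannot replace the reference, since it may remain near zero while real enhancers climb.
4. Include one reporter known to rise and one known to fall on blockade. Their opposite movements show that the fusion worked.
5. Deliver each reporter with the fusion and, separately, with the repressor alone. Always add the marker, which identifies electroporated cells. Collect about four biological replicates in each of two independent experiments, because fold changes vary between runs.
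6. Compute F = (mean percent reporter-positive with fusion) / (mean percent with repressor alone), counting only marked cells. Read the raw values too, since a high baseline limits F and a very low one destabilizes it.
7. Compute S = F(candidate) / F(reference), which discounts the general rise. Score specific upregulation only when the candidate increases significantly and S is clearly above 1 in both runs. For a formal test, model log percentages with a reporter-by-effector interaction and require the multiplicity-adjusted interval for S to lie above 1.
8. Label reference-sized increases "indistinguishable from background," however significant. Weak real responses cannot be separated from them, and larger ones may still be indirect.
9. Check hits against a second-color reporter for the induced cell type. Overlap locates the activity but does not prove specific induction, because enhancers shared between cell types also overlap.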